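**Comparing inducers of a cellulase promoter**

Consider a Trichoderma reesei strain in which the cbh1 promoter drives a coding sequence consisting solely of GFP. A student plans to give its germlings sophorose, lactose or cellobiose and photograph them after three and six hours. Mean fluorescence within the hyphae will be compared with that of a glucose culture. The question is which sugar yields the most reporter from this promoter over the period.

Fluorescence can mislead when GFP stands in for a protein attached to it. In sophorose-induced germlings of this species, for example, non-denaturing extracts show a dwindling full-length GFP–XYR1 band and growing GFP-sized bands, although the nuclei are said to be bright. A claim about the amount of that activator calls for a blot matched to the images, and for denaturing lysis to check whether extraction caused the fragments.

The student's strain, however, makes GFP with nothing attached. There is no fusion to break, and free GFP is exactly what the experiment sets out to measure. A blot showing a 27 kDa band would confirm the design without changing the interpretation. The ordinary imaging procedure is appropriate.

1. Germinate the reporter strain and its untransformed parent under the same conditions, so that all cultures begin at a similar stage.
2. Wash the germlings and divide them among the three test sugars and glucose. Prepare at least three independent cultures for each treatment.
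3. Use the brightest treatment to choose an exposure that does not saturate the camera, and hold the illumination and detector settings constant.
4. At each time, select fields in transmitted light, which avoids favouring bright cells, and then record fluorescence.
5. Outline the hyphae and measure mean pixel intensity, subtracting the background from a nearby empty area.
6. Subtract the corresponding value for the parent in the same sugar to remove autofluorescence.
7. Average the measurements within each culture, and compare treatments using cultures as the replicates.

The corrected values measure the fluorescent reporter accumulated by each sampling time, which is what the student wants to know. She should rank the sugars directly from these values and choose the one that gives the greatest increase over glucose.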